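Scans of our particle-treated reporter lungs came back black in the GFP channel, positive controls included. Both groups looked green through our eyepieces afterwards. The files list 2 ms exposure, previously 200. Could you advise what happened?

The exposure is almost certainly the cause. At 2 ms the camera collected a hundredth of the light it did at 200 ms, which explains why even the positive controls were black while the tissue still looked green by eye. A typo or a reloaded default profile could have changed it.

Set it back to 200 ms and compare the gain, lamp power, binning and filter with an earlier good file. Test one positive control for clear, unsaturated signal, then rescan all groups with identical settings, keeping the slides cold and dark meanwhile. If that test is still black, check that the light path is directed to the camera and that the display range is sensible.

Don't brighten the 2 ms scans for quantification, as the signal will be too close to the noise. Save the restored settings as a named profile and preview a control before each batch.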